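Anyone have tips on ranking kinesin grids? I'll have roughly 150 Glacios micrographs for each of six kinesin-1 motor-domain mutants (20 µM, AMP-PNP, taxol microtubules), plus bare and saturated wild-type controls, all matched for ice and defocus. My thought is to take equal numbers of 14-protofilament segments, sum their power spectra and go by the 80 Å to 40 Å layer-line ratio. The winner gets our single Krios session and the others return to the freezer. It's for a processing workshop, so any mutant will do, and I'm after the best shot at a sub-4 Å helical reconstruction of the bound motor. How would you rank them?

Tubulin monomers repeat every 40 Å, and alpha and beta look so alike that a bare microtubule gives very little at 80 Å. Kinesin adds roughly 40 kDa once per 100 kDa dimer, a large signal against that weak background. Its power grows roughly with the square of occupancy, so half decoration gives about a quarter of the full 80 Å signal. The motor also contributes at 40 Å, which makes the ratio an imperfect occupancy scale, but you need only an ordering, and the bare and saturated controls anchor both ends.

There should be ample data. A micron of 14-protofilament microtubule holds about 1,700 dimers, so even ten usable microns across 150 micrographs provide 17,000 sites. Differences in contrast transfer or lattice type could distort the comparison, but you have matched defocus, ice, protofilament number and segment count. Summing power spectra also avoids any need to align seams at this stage.

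At 20 µM, motor is probably in excess over tubulin and well above the usual dissociation constant with AMP-PNP. Several mutants may therefore tie near the wild-type value. That would frustrate a comparison of affinities, but here it simply means several good candidates, while poor binders fall behind. A strong 80 Å line cannot guarantee order at 4 Å, so some risk of a mobile motor remains. Still, AMP-PNP favours a tightly docked state, and six small screening reconstructions would be unlikely to settle that difference. A Krios session should supply hundreds of thousands of sites, leaving occupancy as the most useful thing to select for beforehand.

Rank them by the layer-line ratio as you propose and send the top one. If the leaders are indistinguishable, take whichever gave the most usable 14-protofilament segments per micrograph, a number you will already have from picking.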